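Fluorescent labeling can change the architecture of a Streptococcus mutans biofilm. In static culture with 1% sucrose, a clinical isolate can form a confluent lawn with a GFP construct but aggregate with an mCherry construct. Giving each isolate one color without checking therefore risks mistaking an effect of labeling for a trait of the isolate, or making different isolates look alike.

The mCherry protein is a possible cause, but this is not established. The accompanying plasmid, resistance marker, antibiotic selection or a mutation in the transformant could also be responsible. The effect is known only qualitatively, and its reach across other isolates, species, constructs and growth conditions is unknown. Not every isolate shows a difference, since an isolate can aggregate with either label.

Before comparing or mixing labeled strains, check each one.

First, grow it beside its unlabeled parent in antibiotic-free biofilm medium, in three independent cultures. If your experiment uses selection, also grow the labeled strain with it. Confirm that the labeled cells still fluoresce, since plasmid loss could hide an effect. Image at least five sites per sample by brightfield or a shared stain. Keep strains that match their parents within replicate variation, and replace those that consistently differ. This detects altered architecture, but not its cause.

Second, if a strain differs, try the other reporter construct and repeat the check. Building each isolate in both colors at the outset is a workable option that costs two extra strains per pair, though it is not shown to be better. When the two versions disagree, let the parent decide rather than assuming GFP is neutral. If neither matches, try a fresh transformant or another vector or marker, and recheck.

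Third, assign colors using only strains that pass. For example, if only the mCherry version of isolate B fails, pair A-mCherry with B-GFP. Mix them 1:1, keeping the total inoculum the same as in the single-strain biofilms, and compare each isolate in the mixture with the identically labeled strain grown alone. A label that is neutral in a single-strain biofilm might still affect a mixture, so if you have four passing strains, repeat the mixture with the colors swapped.

Assays on unlabeled isolates need none of this. If your labeled stocks have already matched their parents by imaging under the same conditions, one color per isolate is enough for comparing single-strain architecture. Otherwise, image them beside their parents before committing to a color assignment.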